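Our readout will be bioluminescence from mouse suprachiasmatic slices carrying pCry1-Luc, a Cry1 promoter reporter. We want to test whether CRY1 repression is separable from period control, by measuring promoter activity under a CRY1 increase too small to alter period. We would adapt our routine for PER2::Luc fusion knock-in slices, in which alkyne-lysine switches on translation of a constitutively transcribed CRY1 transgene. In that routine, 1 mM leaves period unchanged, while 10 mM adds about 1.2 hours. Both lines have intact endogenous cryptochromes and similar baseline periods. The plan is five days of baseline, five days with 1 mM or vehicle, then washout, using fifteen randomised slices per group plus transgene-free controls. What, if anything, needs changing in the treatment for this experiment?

The hoped-for result is lower Cry1 promoter activity with an unchanged period, so the question is whether that could appear even if repression and period were tightly coupled.

Bioluminescence could fall through slice rundown or a direct effect of alkyne-lysine. The baselines, randomised vehicle group, washout and treated transgene-free slices address these possibilities. Failure to induce enough CRY1 would give no repression, which would be uninformative but would not produce a false positive.

The more serious possibility is that 1 mM lengthens period slightly in these slices. The evidence that it does not comes from PER2::Luc, and the two reporters are not interchangeable observers. In the knock-in, luciferase is attached to PER2 itself, a direct binding partner of CRY1, whereas pCry1-Luc slices have native PER2. The effect of additional CRY1 should depend on the abundance and turnover of its partners, which the fusion could alter. Intact endogenous cryptochromes do not remove that difference, and similar baseline periods show only that the clocks run alike when undisturbed. They do not establish equal sensitivity to extra CRY1.

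A shifted dose response is unmeasured, but it would matter. If 1 mM clearly lengthened period, the full experiment would have missed the condition it was designed to test. If it added only twenty minutes, five cycles of a dimmer rhythm might leave the change statistically undetected, and ordinary coupled behaviour would be read as separation. Fifteen slices per group improve precision but cannot rescue the wrong dose.

I would therefore set the concentration in transgene-carrying pCry1-Luc slices before the main experiment. Run a short titration, for example vehicle, 0.1, 0.3 and 1 mM, with 10 mM as the positive control. Then use the highest dose that preserves period in the otherwise unchanged design, claiming separation only if repression occurs while the confidence interval for the period change, relative to vehicle, lies within a narrow margin fixed in advance.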